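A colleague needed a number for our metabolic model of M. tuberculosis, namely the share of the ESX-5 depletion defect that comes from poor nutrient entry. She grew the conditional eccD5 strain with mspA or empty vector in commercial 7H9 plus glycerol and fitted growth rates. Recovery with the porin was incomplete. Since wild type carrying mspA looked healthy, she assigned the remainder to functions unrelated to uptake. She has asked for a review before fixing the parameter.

The parameter is not ready, because the remainder may be inhibition by the broth. Commercial 7H9 supplies roughly 4 µM copper and 3.5 µM zinc, and either can hold back a conditional strain expressing MspA. Her healthy wild type does not exclude this. A better clue is whether the unrepressed porin strain trails its vector counterpart.

She should remeasure with neither metal added. One litre needs 2.5 g Na₂HPO₄, 1 g KH₂PO₄, 0.5 g monosodium glutamate, 0.5 g ammonium sulfate, 50 mg MgSO₄·7H₂O, 1 mg pyridoxine hydrochloride, 0.5 mg biotin and 0.5 mg CaCl₂, with 0.5% glycerol and 0.01% tyloxapol. Albumin and Tween stay out. Ferric ammonium citrate at 40 mg/L is acceptable if growth is too weak.

Every control needs refitting, since even wild type slows in this broth. She should also verify EccD5 depletion and retention of the lipid PDIM, whose loss increases permeability. The evidence for metal sensitivity covers one strain on glycerol, so separate copper and zinc add-backs should accompany the new estimate.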